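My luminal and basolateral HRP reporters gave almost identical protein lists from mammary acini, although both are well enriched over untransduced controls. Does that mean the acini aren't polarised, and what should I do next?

No, matching lists don't establish that. My first suspicion is that the reporters are labelling a shared compartment. They may be missorted, both active in the ER and Golgi, or making excess radicals that travel micrometres and label the same surrounding matrix. Untransduced controls can't reveal this.

1. Compare intensities directly between reporters, since the same proteins can appear at very different levels. If MUC1 and podocalyxin favour the luminal sample while integrins α6 and β4 favour the basolateral one, the experiment worked.
2. Image labelled acini for the reporter, biotin, ZO-1 or ezrin, and integrin α6, using confocal sections through the middle.
3. If a correctly placed luminal reporter gives a basal biotin ring, or laminins and collagen IV dominate both lists, suspect radical spread. Titrate substrate through 500, 50, 20 and 10 µM, or quench at 15 seconds.
4. If the markers are polarised but the reporters overlap, lower expression or change the targeting sequence.
5. If biotin is intracellular, or ER proteins dominate, use membrane-impermeant biotin-XX-phenol, titrating down from about 100 µM with a one-minute peroxide pulse. Check luminal labelling, since tight junctions may exclude it.
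6. If the markers themselves are mixed, address the culture by allowing longer maturation and checking the matrix. MCF10A acini form poor tight junctions, so primary organoids may suit an apical question better.

Repeat the proteomics once each biotin pattern matches its correctly placed reporter, with at least three replicates and the luminal-to-basolateral ratio as your readout.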